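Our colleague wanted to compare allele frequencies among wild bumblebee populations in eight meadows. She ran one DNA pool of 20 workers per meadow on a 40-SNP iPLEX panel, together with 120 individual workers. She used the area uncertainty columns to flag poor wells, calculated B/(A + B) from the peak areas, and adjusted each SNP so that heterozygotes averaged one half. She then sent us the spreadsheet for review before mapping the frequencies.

Most people would start with that same ratio and adjustment, but both trust an absent allele to give no signal. It often gives a little, so homozygotes drift inward and a meadow lacking an allele can appear to carry it.

We recommend two changes. First, she should deduct each peak's uncertainty from its area in both bees and pools, obtaining x for A and y for B. This can make homozygote groups much more compact while scarcely affecting heterozygotes. After excluding assays with x + y below about 3 and raising negatives to zero, she can calculate p = atan2(y, x)/(π/2) in radians.

Second, she should find each SNP's mean p for called AA, AB and BB workers, assign these frequencies of 0, 0.5 and 1, and interpolate pools linearly, clamping at the extremes. Homozygotes may remain far from the endpoints, which her heterozygote adjustment cannot correct.

Subtraction is only lightly validated and may add little on a clean panel. She should plot intensity against p both ways, and type one pool's members to check that rare alleles survive it.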